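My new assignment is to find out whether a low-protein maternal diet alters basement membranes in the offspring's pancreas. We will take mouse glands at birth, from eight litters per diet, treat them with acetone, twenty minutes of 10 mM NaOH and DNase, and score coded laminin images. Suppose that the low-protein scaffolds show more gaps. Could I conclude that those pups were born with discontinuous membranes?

One unusual mother is unlikely to explain it, with eight litters in each group.

What bothers me is that I'd be judging a developing structure after stripping away its support. Damage done at that moment can pass for damage that was there in life, and two groups needn't suffer equally.

Newborn pancreatic matrix collapses under even this mild treatment, and its basement membranes become discontinuous, probably because it can't yet hold together without cells. Both groups would therefore show too many gaps. An excess in one might only mean that its matrix survives processing less well. I couldn't claim that the gaps existed at birth.

I need to secure the matrix before the cells leave. I'll agitate each freshly dissected gland for 5 minutes at room temperature in the crosslinker EDC, made fresh at 5 mM in 0.1 M MES, pH 4.7, and rinse well in water before acetone. That preserves lobules and membrane continuity in ordinary newborn pancreas without preventing cell removal. For each diet I'll also examine native glands and scaffolds made without EDC, and report an inborn defect only if the native tissue shows it too.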